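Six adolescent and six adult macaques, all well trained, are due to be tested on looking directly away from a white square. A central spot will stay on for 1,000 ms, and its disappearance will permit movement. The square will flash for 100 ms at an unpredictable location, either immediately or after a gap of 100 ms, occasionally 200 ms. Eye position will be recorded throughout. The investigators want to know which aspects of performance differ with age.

1. What determines accuracy in these trials?

Much depends on the time between the cue and the eye movement. In macaque gap tasks, the earliest movements are guesses. At about 100 ms, the cue captures gaze and accuracy sinks below chance, after which it rapidly reaches a plateau. Percent correct thus combines capture, plateau errors (called lapses) and the animal's habits of timing. Either age group could lose points simply by starting sooner.

2. How should the trials be collected and analysed?

Pilot until movements span 0–300 ms after the cue, and collect several thousand trials per animal. Retain the gaps, because macaques rarely respond early without them.

For each trial, subtract the square's onset from the onset of the first eye movement, leaving fast guesses in. Movements within 45° of the goal are correct, movements within 45° of the square are errors, and the remainder are reported apart. Graph correct / (correct + errors) against this processing time in sliding windows, 40 ms wide for one animal or 20 ms for pooled trials. This graph is the essential step, and it also checks the timing locally, since laboratories have not all obtained the same results.

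Fit each group with the maximum of two sigmoids, one falling from 0.5 and the other rising. Extract the dip below chance, the time to 75% correct and the plateau height. Bootstrap the trials for confidence intervals.

3. What should the investigators conclude from the curves?

They can say which features differ, though the fit does not explain why. Well-trained macaques recover roughly 15 ms sooner in adulthood than in adolescence. Maturation is the likely reason, with earlier practice a possible contributor.

If almost every response falls on the plateau, averages are adequate. If a curve is still rising at its end, the first thing to try is more time to respond, with sampling past 300 ms. Otherwise, they should compare all three features and count each age group's lapses on its own plateau.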